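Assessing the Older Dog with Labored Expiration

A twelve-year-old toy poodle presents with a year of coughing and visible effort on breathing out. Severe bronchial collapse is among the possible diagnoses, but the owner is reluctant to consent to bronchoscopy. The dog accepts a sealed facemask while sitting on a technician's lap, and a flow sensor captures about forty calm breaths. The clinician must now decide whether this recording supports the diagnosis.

A part of the breath that moves little air takes up little room on a volume axis, however long it lasts. Severe bronchial collapse can produce just such a phase, a prolonged dribble after rapid initial emptying. The poodle's flow-volume loop may therefore show no scoop even when expiration is grossly abnormal. Time plots expose the slow phase.

1. Verify the zero-flow baseline and choose five to ten regular breaths, ending each at the next sustained inspiration.
2. Graph flow against time. Measure from the post-peak fall below 25% of peak expiratory flow to the end of expiration, and divide by expiratory time, Te.
3. Graph the unexhaled tidal volume, V(t), against time. Compute 100 × ∫V(t)dt / (tidal volume × Te). Even flow yields 50%, and early emptying yields less.

A median above 0.14 in step 2, or at most 31% in step 3, is suggestive if the pattern repeats and neither leakage nor a resting pause explains it. Both thresholds need local validation against blinded bronchoscopy. Their ability to distinguish other causes of cough is unknown, and normal values cannot clear the dog.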